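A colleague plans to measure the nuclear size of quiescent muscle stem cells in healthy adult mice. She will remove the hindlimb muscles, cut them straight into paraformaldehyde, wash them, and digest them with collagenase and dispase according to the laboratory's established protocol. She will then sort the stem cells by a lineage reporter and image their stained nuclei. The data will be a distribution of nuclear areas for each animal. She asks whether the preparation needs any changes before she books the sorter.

The plan is sound as written.

The usual concern with this kind of preparation is what living cells do while the muscle is taken apart. In adult mouse muscle stem cells, dissociation activates the stress kinases p38 and JNK within 40 minutes. When live cells are needed for expansion or transplantation, isolating them in 10 µM SB202190 plus 2.5 µM SP600125, with a tenth of those concentrations at harvest and in washes, improves their yield, survival, growth and engraftment. Some of that benefit may involve other targets of the two drugs, so different p38 or JNK inhibitors might not do the same job.

Her muscle, however, goes into paraformaldehyde before it meets any enzyme. Fixed cells cannot mount a stress response, so the inhibitors would have nothing to suppress during digestion or sorting. Nor do these cells need to survive or divide. She can work in the ordinary way:

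1. Have the fixative ready before dissection, and process one animal at a time.
2. Cut each muscle promptly into small pieces in the fixative so that it penetrates quickly.
3. Fix for the time set by the established protocol, keeping it the same for every mouse.
4. Wash out the fixative and digest under the laboratory's conditions for fixed tissue.
5. Filter the suspension and sort single reporter-positive cells in normal buffer, using the same gates throughout.
6. Stain the nuclei, image them with constant settings, and summarize nuclear area for each mouse.

The order of these steps matters most, since fixing before dissociation is what captures the resting state. A later project that required growing or grafting live cells from these mice would call for both inhibitors from harvest onward. For this measurement, she should book the sorter and proceed without them.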